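A plant breeder would naturally assume that a good resistance gene must transform a plant's overall disease score. Yet a gene can sharply reduce virus and yellowing while the leaves go on curling. The curling dominates the score, and the protection looks feeble until each symptom is rated alone.

Biochemists meet something similar with the enzyme Akt, which binds only a sliver of a cell's supply of one protein complex. Collect all those complexes and its effect vanishes among the untouched ones. Collect those attached to Akt and it appears. In both fields, whatever stays put conceals whatever moves.

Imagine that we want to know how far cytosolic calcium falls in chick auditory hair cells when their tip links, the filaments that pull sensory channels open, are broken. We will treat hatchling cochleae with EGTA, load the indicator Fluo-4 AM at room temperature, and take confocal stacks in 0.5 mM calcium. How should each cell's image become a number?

Choosing a region means choosing what to average, and including anything inert drags the answer toward no change. The inviting region is the top of the cell body, which is bright and near the channels. But it contains specks that keep glowing after the links break, probably because dye is caught inside organelles. They are this cell's curled leaves, or its untouched complexes, and measuring there could suggest that calcium hardly falls.

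The place to measure is the lower half of the cell, where fluorescence drops by about half. Loading for just 15 minutes at room temperature lessens the specks without abolishing them, so the separation must be made in the image. View each stack from the side, and plot brightness from top to bottom in several treated and control cells. Draw a box from the midpoint to just inside the base, starting lower in every group if specks intrude. Then divide its mean intensity by the matched control mean.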